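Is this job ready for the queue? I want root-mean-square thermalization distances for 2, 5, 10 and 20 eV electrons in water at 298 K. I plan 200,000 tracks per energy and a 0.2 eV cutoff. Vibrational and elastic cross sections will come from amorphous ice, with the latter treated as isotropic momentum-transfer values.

You are taking constants obtained in one phase and applying them in another. However faithfully a code handles such constants, they retain the conditions and assumptions under which they were obtained.

Your isotropic treatment is right for the ice values, yet they can still provide too little deflection for liquid water. The explanation is unsettled, but your distances could come out too long, especially at the three lower energies.

Before submitting, substitute liquid-derived elastic mean free paths and their matching angular distributions. If you lack angular data, the liquid momentum-transfer cross section with isotropic deflection is second best. Don't simply scale up the ice table, as that won't work across energies. Reports from other labs are mixed, so run a short pilot with old and new tables. Check the 2 eV point against photoinjection distances, and the 10 eV point against the 7–8 nm inferred from radiolysis.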